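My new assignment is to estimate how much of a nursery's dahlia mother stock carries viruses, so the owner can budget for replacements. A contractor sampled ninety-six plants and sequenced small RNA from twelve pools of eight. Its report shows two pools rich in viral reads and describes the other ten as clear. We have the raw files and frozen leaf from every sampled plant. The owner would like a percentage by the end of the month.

The standard argument would be that an eightfold dilution of such strong signals remains visible, so eighty plants must be clean. It fails because infected plants have no fixed small RNA output. With little virus or little silencing, even eight infected dahlias could pass as clear. Evidence across hosts is sparse, so I need to check ours directly.

I will extract each leaf separately and hold back some RNA when rebuilding the pools. My targets will be every virus assembled from any library, plus those recorded locally, and I will remap all the files against them.

The essential job is RT-PCR for each target on all twelve pools. I will use primers checked against the contigs, run positive and negative controls, verify bands by sequencing, and repeat unexpected positives from leaf. Each amplifying pool then gets eight individual tests.

Those results give me infected plants out of ninety-six screened, with a binomial interval, and I will state which negatives rest on pooled RT-PCR. If the deadline comes first, I can confirm at least two infected plants, with the percentage undetermined.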